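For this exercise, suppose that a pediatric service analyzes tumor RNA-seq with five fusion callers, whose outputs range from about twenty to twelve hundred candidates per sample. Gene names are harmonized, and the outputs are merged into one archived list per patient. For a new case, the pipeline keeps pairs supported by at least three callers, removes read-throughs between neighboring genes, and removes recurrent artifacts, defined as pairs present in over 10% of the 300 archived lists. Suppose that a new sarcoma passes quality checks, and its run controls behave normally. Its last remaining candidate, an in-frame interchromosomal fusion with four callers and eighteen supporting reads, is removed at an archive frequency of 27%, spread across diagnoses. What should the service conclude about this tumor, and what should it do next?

A frequency of 27% means that 81 archived lists contain this gene pair. A true driver shared by so many children with different diagnoses is implausible, so an artifact initially looks likely. That inference holds, however, only if those 81 entries resemble the present call.

They need not. A new candidate must satisfy three callers, whereas the archive merges everything any caller reported. A caller producing twelve hundred candidates contributes up to sixty times as many as one producing twenty, so archive frequency probably reflects the noisiest program. If it reports this pair from one or two stray reads in a quarter of samples, the filter will delete every true occurrence too. Adding patients would only make that misleading percentage more stable.

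Other explanations deserve a test. A failed library or contaminated run is less likely given the quality checks and controls, although neither tests the filter. Read-through cannot join different chromosomes. Misalignment between similar sequences remains possible, since four callers examining the same eighteen reads can share a mistake. But that explanation predicts agreement among callers in many archived samples as well, whereas background from one permissive caller predicts weak, solitary calls. Existing data can separate the two.

The service should therefore recount this pair across the archive using the same three-caller rule applied to new cases, rerunning the callers on the 81 samples if their individual outputs were not kept. If it still exceeds thirty patients across unrelated diagnoses, the artifact label is probably deserved. If it falls to none or a few, the candidate should be restored, the archive filter rebuilt on that rule, and the junction confirmed by RT-PCR and sequencing before clinical reporting.

The second outcome seems more likely, given an in-frame junction with four callers and eighteen reads, but it is not established. For now, this tumor has an unresolved, credible fusion candidate, and it should not be reported as fusion-negative while the recount is pending.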